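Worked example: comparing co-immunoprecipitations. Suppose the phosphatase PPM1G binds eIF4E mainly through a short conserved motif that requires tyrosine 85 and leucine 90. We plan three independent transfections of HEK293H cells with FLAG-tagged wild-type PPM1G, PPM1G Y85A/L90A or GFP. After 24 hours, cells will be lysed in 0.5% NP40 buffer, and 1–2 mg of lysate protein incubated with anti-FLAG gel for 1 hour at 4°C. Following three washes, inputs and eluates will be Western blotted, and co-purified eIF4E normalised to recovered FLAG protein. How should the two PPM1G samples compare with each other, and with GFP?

Co-immunoprecipitation works best on soluble complexes that survive dilution and washing, whereas short motifs can bind transiently. However, PPM1G and eIF4E are extractable in mild detergent, the bait is overexpressed and concentrated on the gel, and 1–2 mg of lysate supplies enough eIF4E that even a small retained fraction should be detectable. Wash losses are more likely to weaken the wild-type band than erase it.

Motif mutagenesis also relies on the rest of the protein staying folded. Replacing two hydrophobic residues could disturb local packing, and FLAG normalisation corrects for quantity without reporting on folding. Here, though, binding is assumed to depend mainly on these residues, so any structural damage would most likely reinforce the expected loss. Reversing it would require a mutant sticky enough to capture eIF4E nonspecifically, which nothing here suggests. Retained phosphatase activity would support a motif-specific interpretation, but the prediction does not depend on it.

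Wild-type PPM1G should therefore recover clearly more eIF4E per unit of FLAG protein than Y85A/L90A, with similar eIF4E in all inputs. GFP should recover little or none. The mutant should lie at or near that background, perhaps slightly above it if secondary contacts remain.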